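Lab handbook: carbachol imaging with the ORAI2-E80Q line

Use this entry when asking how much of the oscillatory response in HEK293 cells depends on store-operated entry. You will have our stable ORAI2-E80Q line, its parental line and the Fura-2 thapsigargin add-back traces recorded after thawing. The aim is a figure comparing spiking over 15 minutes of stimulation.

The usual first move is to see a flat add-back and label the mutant "no entry." However, pore mutants may only partly inhibit spiking, apparently because undetectable influx keeps stores supplied. That explanation is indirect, so test the block as follows.

1. Titrate carbachol until most parental cells oscillate, because plateaus demand much more influx than spikes do.
2. Always run ORAI triple knockouts, or parental cells in 5 µM Gd3+, beside both lines in 2 mM Ca2+. This step matters most, because it shows how quickly spiking ends without entry.
3. Expose mutant cells to 5 µM Gd3+. Loss of their remaining spikes points to residual entry, whereas triple knockouts should be unaffected.
4. Report spike frequency and the oscillating, plateau and nonresponding fractions per coverslip, because partial block can turn plateau cells into oscillators.
5. Repeat these checks for every new mutant or host, because results do not transfer. ORAI1-E106Q, for example, largely halts oscillations in HSG salivary cells but may leave them running in HEK293.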